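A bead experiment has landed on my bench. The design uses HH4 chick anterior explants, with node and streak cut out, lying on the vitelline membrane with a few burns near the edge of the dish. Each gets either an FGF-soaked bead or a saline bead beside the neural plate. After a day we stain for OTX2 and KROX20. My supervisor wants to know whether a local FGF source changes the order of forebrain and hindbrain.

Stains like these come from two processes: cells acquire an identity, and then the tissue carries them somewhere. Here the excision divides the neural plate, and distant burns let the parts wander. They advance, meet and bulge rearwards through the empty midline, often leaving OTX2 behind KROX20. Saline beads would not rescue my interpretation, because both arms could invert and the tissue could shift relative to its bead.

I therefore need every explant shut and held. After removing surrounding yolk and saline, I'll slide the cut edges together with an eyelash knife. I'll encircle the whole piece with closely placed membrane burns, using a soldering iron near 250°C, then place the bead, confirm that the edges still meet and photograph the orientation.

Nobody has given me a measured burn distance, and support for the fix is only qualitative. I'll first find a spacing that holds the seam without scorching, and film any reversals. Tightly confined intact embryos will check the barrier itself. I'll compare beads within stage, setting CHORDIN-positive explants apart and expecting some to lack KROX20 anyway.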